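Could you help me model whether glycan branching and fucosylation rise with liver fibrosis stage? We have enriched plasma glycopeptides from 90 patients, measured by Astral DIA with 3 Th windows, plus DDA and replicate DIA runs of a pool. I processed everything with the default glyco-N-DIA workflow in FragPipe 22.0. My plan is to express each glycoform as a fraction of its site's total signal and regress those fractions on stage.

Check your denominators before fitting anything. That workflow leaves glycans without UniMod identifiers out of the library, potentially removing close to half of your identifications. Their signal never enters your site totals, however many DDA runs or candidate glycans you add.

First, collapse the accepted DDA results and the library to unique peptide-glycan pairs. Divide exported by identified pairs for each composition and overall, checking vanished compositions against the builder's UniMod table. The loss varies, so see whether it affects your branched and fucosylated forms.

Next, establish each site's repertoire by searching the pooled DIA directly in Byonic, using up to two MS1-derived precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, a 1% false discovery rate and repeat detection. DIA-Umpire is much shallower, and MSFragger in DDA mode barely works on these files. Confirm key fucosylated assignments from Y ions and isotope envelopes.

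Finally, try an extended table or a builder accepting arbitrary masses. Neither fix is proven, so verify that restored glycans receive intensities. Otherwise, describe your regression as covering only the exported subset.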